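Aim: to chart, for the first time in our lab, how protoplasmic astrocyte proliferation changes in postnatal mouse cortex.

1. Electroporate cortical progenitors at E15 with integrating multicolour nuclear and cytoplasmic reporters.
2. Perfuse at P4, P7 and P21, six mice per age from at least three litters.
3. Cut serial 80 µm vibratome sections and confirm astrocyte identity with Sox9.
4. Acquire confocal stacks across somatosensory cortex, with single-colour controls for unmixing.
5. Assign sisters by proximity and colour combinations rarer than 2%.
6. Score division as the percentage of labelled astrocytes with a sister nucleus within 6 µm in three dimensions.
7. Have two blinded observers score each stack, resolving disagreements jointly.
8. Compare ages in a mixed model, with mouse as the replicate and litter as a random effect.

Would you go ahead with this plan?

What we actually measure in step 6 is the distance between two related nuclei. A close pair does suggest that a division happened, but it carries no date. The number of pairs at any age depends both on how often cells divide and on how long their daughters stay together.

Suppose division stopped completely after P7. Any sisters that stayed side by side would still be scored at P21, and we would report continuing proliferation. Now suppose division stayed constant while daughters separated faster, as the cortex expanded and astrocytes established their territories. We would report a decline. Young cells could also divide rapidly and move apart before we caught them. Since 6 µm is roughly one nuclear diameter, small movements change the score. Movement and spacing change over these very ages, so the error need not cancel, and the lab has no earlier time course to calibrate against.

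The other risks look smaller. Unrelated neighbours could share a colour, but rare combinations and such a short distance make that unlikely. Integration prevents the reporters from being diluted by division, and single-colour controls address bleed-through. Sox9 also marks progenitors, but cortical position and cytoplasmic shape help identify protoplasmic astrocytes. Sectioning will split some pairs, although 80 µm is thick relative to their spacing, so that loss should be modest and similar across ages. None of these safeguards, however, tells us when a pair formed.

I would go ahead with one change: give an EdU pulse about two hours before each perfusion, and make the EdU-positive fraction of labelled, Sox9-positive astrocytes the primary measure. We can use alternate sections with a reduced colour panel if channels are limiting. This measures DNA synthesis at the age in question, while the close pairs remain useful for describing clonal arrangement. I am fairly confident that proximity alone risks mistaking persistent neighbours for dividing cells, though I cannot say how much it would distort the curve.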